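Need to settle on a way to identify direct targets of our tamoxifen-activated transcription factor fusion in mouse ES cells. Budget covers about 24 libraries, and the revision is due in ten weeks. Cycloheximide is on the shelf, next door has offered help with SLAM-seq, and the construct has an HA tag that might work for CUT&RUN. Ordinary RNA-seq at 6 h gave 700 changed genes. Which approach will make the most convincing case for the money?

I'd use SLAM-seq as the main experiment, with a small CUT&RUN alongside. A rapid transcriptional change plus nearby binding is the most convincing case, and SLAM-seq detects repression too, without cycloheximide's side effects.

1. Spend the first two weeks piloting. Use 4-hydroxytamoxifen (4-OHT) at your established dose, typically 100 nM to 1 µM, and check by intronic qPCR how soon a few likely targets respond. Test 4-thiouridine tolerance with your neighbours, and try HA CUT&RUN at a likely binding site.

2. Put 12 libraries into SLAM-seq of the fusion line, with vehicle or 4-OHT for 1 and 2 h, in triplicate. Start with 100 µM 4-thiouridine for the final 45 to 60 minutes, and protect cells and RNA from light until alkylation. Aim for 20 to 30 million 3′ reads each.

3. Use six for parental cells with and without 4-OHT at 2 h, in triplicate, to exclude effects of the drug itself.

4. Use the last six for CUT&RUN at 1 h, with duplicates of induced, uninduced and 4-OHT-treated parental cells, all with anti-HA. Use about 500,000 cells each, and keep 4-OHT in the buffers for the treated samples.

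Submit libraries by week five, and book the sequencing and analysis help now. Call genes direct if their new RNA changes early, only in the fusion line, and they have an induced peak nearby. Give most weight to the 1 h responders, and expect far fewer than 700.

If CUT&RUN fails its pilot, try light fixation once, then put those libraries into more SLAM-seq replicates. If SLAM-seq isn't working by week three, use rRNA-depleted RNA-seq at the same times and analyse intronic reads. I'd choose cycloheximide only if a reviewer asked for it, using vehicle, 4-OHT, cycloheximide and both. Sample when the targets first rise as well as at 2 to 3 h, since RNA accumulating in cycloheximide might hide an early inhibition. Doing that by qPCR on your top targets costs no libraries.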